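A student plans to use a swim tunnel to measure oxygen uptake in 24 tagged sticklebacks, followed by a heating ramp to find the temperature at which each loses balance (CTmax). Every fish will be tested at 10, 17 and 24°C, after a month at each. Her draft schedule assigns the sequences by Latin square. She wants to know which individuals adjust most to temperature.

**1. She should run every fish from coldest to warmest. Why?**
Warm acclimation and testing can leave CTmax roughly 1°C higher, and metabolism lower, even after a month of cold. Earlier cold seems to leave warm readings unchanged.

**2. Why won't the Latin square cancel this?**
The bias has no opposite to offset it, so differences in schedule masquerade as differences between fish.

**3. The evidence comes from killifish alone. How could she check sticklebacks?**
She could run extra fish in reverse and compare orders at each temperature, with confidence intervals. Gaps confined to cooler readings suggest carryover.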